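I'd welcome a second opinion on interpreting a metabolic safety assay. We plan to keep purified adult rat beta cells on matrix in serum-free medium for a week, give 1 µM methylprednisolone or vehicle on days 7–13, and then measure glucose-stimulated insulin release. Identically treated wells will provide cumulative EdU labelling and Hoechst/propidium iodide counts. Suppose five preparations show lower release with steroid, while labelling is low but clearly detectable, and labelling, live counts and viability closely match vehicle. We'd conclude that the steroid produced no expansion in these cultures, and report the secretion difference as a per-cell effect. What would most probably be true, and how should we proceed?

My first hesitation is that glucocorticoids needn't simply suppress beta cells. They could also push adult rat beta cells into cycle, depending on conditions such as glucose, so I wouldn't assume a constant cell number. You are measuring it, though, so the issue is whether expansion could hide behind the results you describe.

Could extra division be cancelled by extra death? Propidium iodide alone might miss that, because dead cells detach. But cumulative EdU should then be higher among the survivors, unless the new cells were lost almost completely, and even that would leave no net expansion. A brief burst of replication could escape a pulse, but hardly continuous labelling. Failed detection is also unlikely, since you see labelled nuclei.

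The more serious possibility is that prolonged EdU exposure arrests the cells that incorporate it, holding down counts in those wells while the secretion wells expand. Yet a cell has to enter S phase to take up EdU, so steroid-driven recruitment should still raise the labelled fraction. Yours is low and matches vehicle. Hiding substantial growth would require a tiny pool of cells dividing repeatedly within six days, which is implausible for adult beta cells. Overgrowth by contaminating cells is similarly hard to square with purified, serum-free cultures and little labelling.

What else could lower release? Cell loss is contradicted by the live counts and viability. Reduced insulin stores or weaker glucose responsiveness could do it, but both are per-cell effects, and inhibition of secretion is a familiar direct action of glucocorticoids.

So I think your reading is very probably right: there was no appreciable expansion, and the average cell released less insulin. Proceed as planned, reporting release per live cell with the paired differences and confidence intervals across the five preparations, and keep the conclusion tied to these culture conditions, as you already have.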